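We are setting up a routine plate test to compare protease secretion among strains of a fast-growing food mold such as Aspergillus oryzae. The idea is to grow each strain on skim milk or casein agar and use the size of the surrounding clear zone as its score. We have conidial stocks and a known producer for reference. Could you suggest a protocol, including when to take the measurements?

Measure on day 10, after three days of growth and seven days of refrigeration. In the incubator, a spreading mold can cover cleared agar as soon as it appears, shrinking the visible halo even to nothing. Bringing the reading forward may leave too little enzyme to detect. Chilling holds the colony in place while its secreted protease slowly clears the agar beyond it.

1. Standardize the agar depth and nitrogen source. To detect weak producers, avoid nitrate, which can suppress their halos.
2. Place equal inocula of roughly 1,000 conidia on replicate plates.
3. Incubate at 30 °C for three days, then draw around each colony and photograph it.
4. Transfer the whole set to 4 °C for seven days, guarding against moisture loss. Give every strain the full period, since halo size depends on development time.
5. Immediately before reading casein plates, flood them with 0.4 M trichloroacetic acid to precipitate intact protein. The acid is corrosive and ends the assay.
6. Report the colony diameter C, the outer diameter of clearing H, and the halo width (H − C)/2.

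Support for these timings is limited, and their ability to resolve small differences is untested. With unfamiliar strains, follow pilot plates by photograph during refrigeration. Look for colonies that remain inside their outlines, a halo beyond your reference strain, and continued opacity in uninoculated agar. If the colonies crowd the plate, reduce the growth time for all strains. You can drop the cold stage when halos are already well clear of the colonies, and you cannot use it for fungi that keep spreading at 4 °C.

Interpret the scores cautiously. An absent halo does not establish absent protease, and a weak strain may clear milk but not pure casein. The cold may favor enzymes that diffuse readily or remain active at low temperature, and rankings can change in koji. Back up important differences with supernatant assays at your working pH and temperature.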